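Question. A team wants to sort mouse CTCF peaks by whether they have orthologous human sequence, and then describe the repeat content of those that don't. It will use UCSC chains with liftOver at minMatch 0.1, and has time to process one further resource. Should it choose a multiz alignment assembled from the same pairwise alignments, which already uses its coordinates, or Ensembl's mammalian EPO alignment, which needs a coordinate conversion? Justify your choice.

Model answer. The group to be described is defined by a failure to find something. Every method of finding matches has blind spots, set by how it starts a match and what it discards. Asking again helps to the extent that the second method has different blind spots, while a method that inherits the first one's results will largely repeat its omissions.

The multiz alignment is such an heir. Its agreement with liftOver would look like confirmation, yet peaks with real human orthologues would remain in the non-alignable group. That group would be too large, and its repeat profile would partly describe sequence that the two species share.

The team should choose EPO, because an independently built alignment recovers many regions that even permissive liftOver misses. This can hold even when the two place the same percentage of peaks. After converting coordinates, the team should query every peak and accept it if at least one base aligns to a human base and not a gap. It should confirm that shared placements agree and inspect gene order around some rescued peaks, since pooling sources also pools their false matches. Only peaks that fail in both the chains and EPO should enter the repeat analysis, labelled "not alignable by either method".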